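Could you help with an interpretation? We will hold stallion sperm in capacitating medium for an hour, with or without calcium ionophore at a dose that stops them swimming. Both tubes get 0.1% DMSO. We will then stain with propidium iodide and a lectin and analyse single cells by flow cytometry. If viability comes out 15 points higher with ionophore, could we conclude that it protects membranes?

A solvent effect is the usual objection, but your DMSO is matched.

My concern is that you count only part of each sample, and treatment may change who enters that part. When the things you want gather outside the sampled region, their absence looks like poor survival. Adrenal tumour cultures can seem barren in this way, because organoids grow beyond the gel dome being inspected.

Your control's motile sperm will gather in head-to-head clumps, outside the gate. Ionophore immobilises them and releases them, many still intact, into the count. Viability can therefore rise without one cell having been protected.

So that conclusion wouldn't follow. With live staining, agglutination depresses integrity in motile controls by around 20–30 points and raises their apparent total acrosome reaction. Label both tubes with fixable viability dye for 30 minutes, fix in 2% paraformaldehyde and wash. Break up clumps with 1% Triton X-100 for ten minutes, wash, and add FITC-PSA in Accumax. Before comparing treatments, verify that control integrity is near or above total motility measured on a separate aliquot.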